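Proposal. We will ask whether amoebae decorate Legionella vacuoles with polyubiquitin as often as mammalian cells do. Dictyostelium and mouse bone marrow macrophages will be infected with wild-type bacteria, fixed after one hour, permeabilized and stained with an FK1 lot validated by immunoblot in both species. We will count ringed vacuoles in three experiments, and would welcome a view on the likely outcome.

Review. Whether the antibody recognizes amoebal conjugates is already answered by the immunoblot validation. My concern is that the molecule being localized also fills the space around its destination, perhaps unequally in the two hosts. A large diffuse pool can camouflage a local deposit.

Expect about 65–80% positives in the macrophages, whose cytosol stains weakly. I can't predict the amoebal figure, but strong cytosolic FK1 staining would push it down and suggest an evolutionary difference where there may be none. This is conjecture for Dictyostelium. Even in human U937 cells, which are usually scorable intact, findings on masking are mixed, and in fly Kc167 cells it remains unconfirmed.

Please open the aim with intact cells of each host, infected with wild type or translocation-defective dotA and imaged under the same unsaturated conditions. Clear discrimination would justify your method. As a fallback for obscuring cytosol, propose gentle breakage of both hosts in cold, isotonic, detergent-free buffer with protease and deubiquitinase inhibitors, followed by staining of vacuoles from the postnuclear supernatant. Require similar macrophage scores before and after isolation, and negative dotA vacuoles, before comparing the species.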